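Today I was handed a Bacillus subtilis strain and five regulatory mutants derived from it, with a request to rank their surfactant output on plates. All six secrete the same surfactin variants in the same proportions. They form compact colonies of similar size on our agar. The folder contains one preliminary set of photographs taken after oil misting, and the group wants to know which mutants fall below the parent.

My first question is whether halo width is a fair basis for comparison. It depends on how much active material a colony releases and on how easily that material travels. This causes trouble when strains make chemically different surfactants, because a poorly soluble one may stay by the colony and look weak. For such a panel, I would also measure the spreading of colony extracts on Parafilm.

These six secrete the same molecules in the same proportions, however. No strain gains an advantage from having a more mobile product, so I can read a wider halo as greater output. The ordinary oil assay will do, and I see no need to add extracts.

My procedure will be as follows.

1. I will start three independent cultures of each strain, since one set of photographs tells me nothing about variation between cultures.
2. I will bring them to the same optical density and spot 5 µL on 1.5% tryptic soy agar from a single batch. Each plate will carry the parent, with enough space between spots to keep halos apart.
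3. I will incubate all plates together for 18 hours at 37°C and confirm that the colonies are still comparable in size.
4. I will mist each plate evenly with mineral oil and photograph it immediately beside a ruler.
5. I will measure from the colony edge to the halo edge in four directions, averaging these to obtain one value per culture.
6. I will calculate each strain's mean and spread, rank the means and compare each mutant with the parent. Differences within replicate error will count as ties.

I will report widths in millimetres, without converting them to surfactin concentrations. Mutants whose halos are consistently narrower than the parent's will go on the list as having reduced output.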